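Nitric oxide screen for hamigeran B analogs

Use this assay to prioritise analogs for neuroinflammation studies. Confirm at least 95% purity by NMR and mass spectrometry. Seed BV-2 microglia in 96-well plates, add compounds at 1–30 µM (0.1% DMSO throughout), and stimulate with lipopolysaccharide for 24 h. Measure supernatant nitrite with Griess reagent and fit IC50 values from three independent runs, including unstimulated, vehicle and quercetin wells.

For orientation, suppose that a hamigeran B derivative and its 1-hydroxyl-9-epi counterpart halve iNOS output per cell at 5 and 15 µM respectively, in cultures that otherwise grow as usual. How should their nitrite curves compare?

I start with what Griess reagent measures, which is nitrite accumulated from nitric oxide over the 24 hours. That should be roughly output per cell multiplied by cell number, above a small background.

Could killing the cells imitate inhibition? It could in an unknown analog, but halving nitrite that way would require losing around half the productive cells. These cultures grow as usual and the reduction is already defined per cell, so toxicity doesn't explain either compound's effect. DMSO at 0.1% is matched throughout.

I also wonder about interference with the colour reaction. However, these compounds have no obvious reason to absorb strongly near 540 nm, and they would need to consume a sizeable share of the nitrite to shift the curves. That seems unlikely at their half-effective concentrations.

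I therefore expect both curves to fall with dose from the stimulated vehicle level towards the unstimulated baseline, with IC50 values near 5 µM for the derivative and 15 µM for its 1-hydroxyl-9-epi counterpart. The latter curve should sit about threefold to the right and may not reach its lower plateau by 30 µM, making its fit less precise. I would prioritise the first derivative as the more potent inhibitor of nitric oxide production.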